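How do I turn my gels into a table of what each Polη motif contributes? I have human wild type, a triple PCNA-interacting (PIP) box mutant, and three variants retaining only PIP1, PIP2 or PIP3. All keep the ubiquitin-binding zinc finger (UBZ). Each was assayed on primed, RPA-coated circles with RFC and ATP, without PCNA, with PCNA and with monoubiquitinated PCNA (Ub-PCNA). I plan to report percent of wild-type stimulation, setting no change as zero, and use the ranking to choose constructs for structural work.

**Best answer:** Use the measured triple mutant as your zero. Having no PIP boxes does not produce "no change" in this assay. That protein extends less with either clamp, apparently because a loaded ring obstructs the primer end. A box that merely brings extension back to the no-PCNA level is therefore doing real work, which your scale would score as nothing.

1. For every lane, calculate F, the fraction of primers extended beyond one fixed length. The no-PCNA lanes must be unsaturated, yet bright enough to reveal a loss.

2. Compare each protein's no-PCNA value with a reference preparation. Judge catalytic health here, since weak clamp lanes can come from perfectly good enzyme.

3. Calculate R = F(with clamp) / F(without PCNA), separately for each protein and clamp.

4. Check your anchors. Wild type should exceed one with PCNA and go higher with Ub-PCNA. The triple mutant should be below one with both, because its UBZ cannot stimulate without a PIP box. If its lanes are equal, examine loading and saturation. If they rise, investigate a mix-up or contaminating polymerase before ranking anything.

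5. For each clamp, calculate percent restoration = 100 × [R(variant) − R(triple)] / [R(wild type) − R(triple)]. Report R too, so readers can distinguish relief of inhibition from net stimulation.

6. Compare the ranking with expectations. PIP1 or PIP3 alone should give marginal stimulation with PCNA and clearer stimulation with Ub-PCNA. PIP2 alone should show inhibition with PCNA, despite binding it well, and slight stimulation with Ub-PCNA.

7. Repeat with independent preparations before choosing constructs. The supporting evidence is thin and qualitative, and obstruction is an inference. Leaving out RFC tests whether your decrease depends on loading.

Treat the ranking as specific to these reaction conditions. In cells, Polη with just PIP2 and the UBZ restores UV survival almost fully.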